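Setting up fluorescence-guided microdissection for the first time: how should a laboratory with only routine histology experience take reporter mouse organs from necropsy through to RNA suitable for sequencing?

First establish whether your reporter survives processing, because soluble GFP and tdTomato readily leak from thawed, unfixed sections. Use one animal to compare fresh-frozen and lightly fixed tissue for both fluorescence and RNA quality.

For nuclear reporters or multipass transmembrane fusions such as ChR2-YFP, fresh-frozen is best. The fusions can also show cell shape, whereas lipid-anchored (farnesylated) GFP is lost. Dissect within minutes, taking pancreas and gut first, embed fresh in OCT, and freeze in isopentane on dry ice. Using fresh blades and RNase-free solutions, cut 10 µm sections onto slides suited to your instrument, usually PEN membrane, and store at -80°C. Pass each through cold 75%, 95% and 100% ethanol for 30 seconds apiece, then air-dry.

For soluble reporters, first try barely warming sections onto precooled slides and keeping them frozen until a rapid pass through 70%, 95% and 100% ethanol and xylene. This can preserve labeled cell bodies in brain, but retention varies, so check each organ. If it fails, fix thin slices in cold 4% paraformaldehyde for one to two hours and cryoprotect overnight in RNase-free 30% sucrose before freezing. This holds the protein in place, but requires an FFPE extraction kit with proteinase K and crosslink reversal, followed by random-primed libraries.

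Collect a few hundred cells per sample within about 30 minutes per slide, and lyse immediately. Extract unfixed captures with PicoPure or RNeasy Micro, including DNase, and use a low-input library kit.

Check quality on a scraped section, since captures often contain too little RNA to measure. Aim for RIN 7 or above unfixed, or DV200 above 50% fixed. Before scaling up, confirm by qPCR that the reporter transcript is enriched over neighbouring tissue.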